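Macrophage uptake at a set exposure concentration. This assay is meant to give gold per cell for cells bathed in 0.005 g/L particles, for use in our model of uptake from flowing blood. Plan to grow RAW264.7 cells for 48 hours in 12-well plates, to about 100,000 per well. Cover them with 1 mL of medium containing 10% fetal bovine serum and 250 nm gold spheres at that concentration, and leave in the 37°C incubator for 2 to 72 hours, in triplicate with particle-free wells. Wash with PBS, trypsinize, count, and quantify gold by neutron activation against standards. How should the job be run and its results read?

Let's imagine the blanks are clean, the standards are linear and the triplicates agree, yet our blood model comes out wrong. None of those controls checks what concentration the cells actually met, so we work back to the incubation.

We might suspect agglomeration, but serum proteins usually limit it, and single particles are enough to cause trouble. With gold at 19.3 g/cm³, Stokes' law gives a 250 nm sphere a settling speed of roughly 2 to 3 mm per hour. Our 1 mL over about 3.8 cm² stands only 2.6 mm deep. Diffusion can hold these particles up by just a few micrometres, so unless convection stirs the well considerably, most reach the floor by our first time point.

How much does that matter? We add 5 µg, roughly 30 million particles, or 300 per cell. Collecting them in the bottom ten micrometres raises the local concentration a few hundredfold while emptying the medium above. Uptake then depends on how many land within reach of a cell, and a plateau could simply mean that this supply has run out. Settled particles that survive the PBS wash can also come off with trypsin, and neutron activation counts them as uptake.

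As planned, we would measure uptake from a deposit, probably greatly overestimating uptake from a 0.005 g/L suspension. We should instead grow the cells on coverslips and hold them face down in gently mixed medium, or preferably use a recirculating flow chamber at relevant shear, with the cells off the floor. Inversion alone will underdose them as the gold settles away. We should assay the medium at each time, add points before two hours, and include cell-free coverslips and a 4°C binding control. Any static-well results should be reported against deposited dose and kept out of the blood model's rate constant.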